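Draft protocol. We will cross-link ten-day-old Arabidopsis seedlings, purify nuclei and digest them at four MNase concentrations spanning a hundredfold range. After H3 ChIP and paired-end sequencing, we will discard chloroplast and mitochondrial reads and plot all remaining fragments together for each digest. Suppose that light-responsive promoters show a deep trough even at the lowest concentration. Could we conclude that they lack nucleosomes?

Comments. Organelle DNA is the customary concern with seedlings, but you purify nuclei and remove those reads.

My concern is that something counts as present only if it behaves like the standard example, here by making a peak beside intact nucleosomes. Criteria like that exclude weak or peculiar cases wholesale. In malaria research, insisting that an adhesive protein be transcribed only in parasites that bind red cells can eliminate the real one, which is possibly displayed beside an innocent bystander.

Your peculiar cases would be fragile nucleosomes. In fly and yeast, the gentlest digest already cuts them short, and their pieces are too scarce to show in an all-size plot. I suspect the same in Arabidopsis, though it needs checking. If so, you would describe occupied promoters as bare. Before drawing that conclusion:

1. Check that library cleanup retains short inserts, and split each digest just below its mononucleosome peak, at about 140 bp.
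2. Normalize each size class to its own total in each digest.
3. Examine the lightest digest's short fragments. A fragile particle should give a peak inside the trough.
4. Confirm that the peak declines at higher concentrations. If none appears, check short-fragment depth before claiming depletion, aiming above 1.3 such fragments per nucleosome.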